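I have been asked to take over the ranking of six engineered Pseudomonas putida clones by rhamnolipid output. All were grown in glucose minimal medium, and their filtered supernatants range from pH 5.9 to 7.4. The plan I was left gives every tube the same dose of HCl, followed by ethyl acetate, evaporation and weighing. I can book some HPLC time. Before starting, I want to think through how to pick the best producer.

Each weight will arise from two things: how much the clone made, and what fraction reached the solvent I collected. Rhamnolipid leaving the water can apparently lodge in an interphase, a probably protein-rich layer that survives spinning. That layer is small around pH 3 and larger with much more or much less acid. A fixed dose could leave my tubes at different pH values, and losing half the product in one would scramble the ranking.

So I will set aside a sample of each and titrate every tube individually to 3.0, using NaOH to undo any excess. Only then will I add 2 mL of ethyl acetate per 10 mL, shake for half an hour, centrifuge, and note the volumes and boundaries.

The HPLC booking must cover the solvent layers, since the water could look over 98% depleted in good and bad tubes alike. Converting concentrations to starting, aqueous and organic masses S, A and O, I get recovery from O/S and the presumed trapped share from (S − A − O)/S.

Nobody has established the optimum for these clones. I will first try triplicate aliquots of one at pH 2, 3, 4 and 5, and move my target if another value recovers more.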